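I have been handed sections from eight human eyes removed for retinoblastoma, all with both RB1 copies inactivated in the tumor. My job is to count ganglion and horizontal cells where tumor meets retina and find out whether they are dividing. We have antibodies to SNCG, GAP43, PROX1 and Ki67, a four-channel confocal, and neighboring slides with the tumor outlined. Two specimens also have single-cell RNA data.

What would let me call one of these cells a neuron? SNCG or PROX1 is insufficient, because proliferating RB1-deficient cone precursors can express them. I could report expanding, dividing neurons while their share was actually falling. Adding GAP43 is tempting, but those precursors can transcribe that too. The outlined slides cannot identify individual cells on mine. Above all, I need to rule out cone identity in the very cell I count.

That settles my four channels: DAPI, Ki67, a cone marker, and either SNCG or PROX1. I will try RXRγ on normal retina first, since it labels some real ganglion cells. If it costs me those neurons, I will try CRX or OTX2 and confirm that it labels these tumors.

I will follow each cell through a z-stack so that cytoplasmic signal goes to the right nucleus. Lineage-positive, cone-negative cells are my candidate neurons. Double-positive cells go in a cone-like column, and each column gets its own Ki67 score.

For each antibody, in tumor and control tissue, contamination is double-positive cells divided by all lineage-positive cells. I will test RBPMS and LHX1 too and keep whichever markers score lowest. The cycling fraction is Ki67-positive candidates divided by all candidates. I also want estimated numbers per specimen, since tumor growth dilutes percentages.

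I will note position wherever layers survive, treating apical "ganglion cells" as suspect. Any candidates still cycling need a further VSX2 panel, because progenitors divide and can express PROX1.

Then I will remove doublets from the sequencing data and annotate clusters using many genes. If the results contradict my counts, I will look for my markers in the proliferating cone cluster.

The evidence comes mainly from organoids, with support from patient transcripts, and this scheme has not been benchmarked. I must measure the overlap in these eyes myself.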